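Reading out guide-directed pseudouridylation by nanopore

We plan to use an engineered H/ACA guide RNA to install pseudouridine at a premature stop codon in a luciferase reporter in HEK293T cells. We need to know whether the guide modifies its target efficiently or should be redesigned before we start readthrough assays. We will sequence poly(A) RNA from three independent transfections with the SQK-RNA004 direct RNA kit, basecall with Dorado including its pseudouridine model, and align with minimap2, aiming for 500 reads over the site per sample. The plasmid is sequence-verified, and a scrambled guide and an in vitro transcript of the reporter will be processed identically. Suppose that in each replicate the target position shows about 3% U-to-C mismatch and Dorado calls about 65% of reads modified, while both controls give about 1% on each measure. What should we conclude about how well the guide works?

The gap between 3% mismatch and 65% modified is less troubling than it looks, because the two numbers measure different things. A U-to-C mismatch appears only when pseudouridine disturbs the current enough for the basecaller to choose the wrong letter. How often that happens depends on the neighbouring sequence and the basecalling model, so a heavily modified site can still be read almost entirely as U, though labs report mixed results on this with RNA004. The modification model examines the signal directly and can pick up changes that leave the letter intact.

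Could Dorado be inventing the signal? A troublesome sequence context would also affect the in vitro transcript, and modification by an endogenous enzyme would appear with the scrambled guide, yet both sit at 1%. The verified plasmid and clean controls exclude a sequence variant. Dorado does score pseudouridine only where it has called a U, but losing 3% of reads to C can barely move the estimate. At 500 reads, sampling error is about four percentage points either way, and three transfections agree.

A subtler issue is that modified and unmodified transcripts may not last equally long. If your premature stop triggers nonsense-mediated decay and readthrough protects the modified copies, they will be overrepresented in the poly(A) RNA. If they lasted three times longer, for example, modifying about 40% of new transcripts would give roughly your result. I would expect less distortion than that, particularly if the reporter has no intron downstream of the stop. In any case, producing 65% from a nearly inactive guide would require enormous stabilisation, and the accumulated mRNA is what your readthrough assay will draw on. Cells that received reporter but little guide would push the estimate the other way.

I would conclude with good confidence that the guide modifies its target efficiently, and go ahead with the readthrough assays without redesigning it. Report the result as about 65% of steady-state reporter reads called modified, since the exact fraction is less certain without a fully modified standard in this sequence context.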